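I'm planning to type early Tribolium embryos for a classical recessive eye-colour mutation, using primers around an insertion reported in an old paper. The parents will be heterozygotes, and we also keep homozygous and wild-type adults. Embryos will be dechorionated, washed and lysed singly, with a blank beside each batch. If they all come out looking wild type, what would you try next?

Most people would blame stray wild-type DNA, but washing and blanks make that a poor first guess. More telling is that the primer site is taken on trust. A visible trait can breed true without the reported lesion being there, so PCR at that spot may be blind to it. You would mislabel about three quarters of your embryos, and might blame the cross.

I can only suspect this in beetles. In Drosophila, ebony e^1 can give ordinary-sized products across its supposed exon 2 insertion, though labs' experiences differ and the cause is unknown. There, the alternative is e^11, whose roughly 500 bp deletion shows on a gel.

Amplify your site from adults with mutant eyes, alongside wild types. If the bands match, retire the assay, since an insertion primer won't remove the misleading band. Then switch to a confirmed allele, or sequence both parental stocks for a tightly linked polymorphism and validate it on known genotypes.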